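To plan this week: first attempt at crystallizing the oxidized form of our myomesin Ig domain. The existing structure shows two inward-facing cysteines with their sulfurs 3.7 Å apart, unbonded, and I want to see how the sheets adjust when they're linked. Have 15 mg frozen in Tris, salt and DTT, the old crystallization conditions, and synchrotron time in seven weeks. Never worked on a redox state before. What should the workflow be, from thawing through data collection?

Form and verify the disulfide before setting trays, because buried cysteines often stay reduced long after the DTT is gone, even through days in peroxide. The fold probably keeps the oxidant out, so expect to need copper as a catalyst or denaturant to expose the pair.

This week, thaw about 3 mg and desalt into 20 mM HEPES, 150 mM NaCl, pH 8, since Tris and DTT bind copper. At 10 to 20 µM protein, try 1 mM CuCl₂ with 0.3% hydrogen peroxide overnight, both at 4 °C and at room temperature, which stubborn domains may need. Yield varies between Ig domains and side chains can be damaged, so compare it against 0.1 mM copper phenanthroline for an hour, and 2 mM oxidized plus 0.2 mM reduced glutathione overnight in 0, 1, 2 and 4 M guanidine. Stop the copper reactions with 5 mM EDTA. Dialyse out the reagents, then run Ellman's assay in 6 M guanidine, with desalted starting material as the control. Confirm by intact mass after NEM treatment in denaturant: the reduced pair gains 250 Da, whereas the disulfide loses 2 Da. This also reveals glutathione adducts and overoxidation.

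In week two, put about 9 mg through the gentlest condition giving over 90% conversion. Gel filter without reductant, check for dimers on a nonreducing gel, and confirm folding by CD. If surface cysteines have formed dimers, 20 mM TCEP for 30 to 60 minutes on ice should break them while sparing a buried bond. Gel filter again and recheck conversion. Keep the remainder reduced as a control.

Set trays by week three at the previous protein concentration, varying the old conditions by half a pH unit and about a quarter of the precipitant concentration either way. Leave reductant out of everything, including the cryoprotectant. Set two sparse matrix screens too, in case the packing changes. If nothing appears in ten days, microseed from reduced crystals. Aim to freeze ten or more by week six, and check a dissolved spare by mass spectrometry.

X-rays break disulfides early, so you could end up solving the reduced structure again. Ask the beamline staff to help you collect a complete first dataset below roughly 0.5 MGy, merging crystals if necessary, then repeat sweeps to track damage. Look for sulfurs about 2.05 Å apart, using omit maps before imposing a bond restraint. Collect the reduced control at the same dose so you can interpret small sheet movements.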